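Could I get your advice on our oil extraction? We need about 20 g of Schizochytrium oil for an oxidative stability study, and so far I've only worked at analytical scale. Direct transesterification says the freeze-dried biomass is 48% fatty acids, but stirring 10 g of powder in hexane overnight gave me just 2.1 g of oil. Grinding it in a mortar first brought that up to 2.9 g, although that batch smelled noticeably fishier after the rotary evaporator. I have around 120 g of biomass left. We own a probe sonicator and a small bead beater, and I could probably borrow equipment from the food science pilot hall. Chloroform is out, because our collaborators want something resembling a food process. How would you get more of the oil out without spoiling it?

I'd wet mill in hexane, since intact cells are probably trapping oil and grinding in air oxidises it.

1. Bead beat chilled, nitrogen-flushed slurry in solvent-tight tubes, using 0.5 mm beads and six 30-second bursts, cooling between. For scale, borrow a solvent-rated mill. Avoid probe sonicating hexane, which can ignite.
2. Extract for 30 minutes at 10 mL/g in dim light, centrifuge, and repeat twice.
3. Evaporate at 30 to 35 °C, vent with nitrogen, and store at −80 °C. Skip antioxidants, which would bias your study.

Trial 10 g, aiming for 4 g of oil, and check peroxide and anisidine values before processing 60 g.

Without a suitable mill, digest a 10% aqueous slurry with Alcalase (pH 8, 55 °C, two hours, under nitrogen), then extract.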